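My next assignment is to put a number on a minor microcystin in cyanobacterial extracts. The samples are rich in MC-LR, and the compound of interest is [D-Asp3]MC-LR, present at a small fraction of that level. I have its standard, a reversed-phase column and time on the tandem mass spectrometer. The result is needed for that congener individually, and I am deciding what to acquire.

Demethylated MC-LR isomers share a precursor mass, but fragments spanning different residues reveal where the methyl is missing. That matters because variants lacking an Adda backbone methyl can accompany MC-LR and coelute with my analyte on C18. The familiar 135.1 and 213.1 ions would count them too, while passing my identity checks. So my quantifier will be 981.5 → 539.3 and my qualifier 375.2, with [Dha7]MC-LR separated because it shares the former. To see whether my extracts hold the variants, I'll also follow their ions, shifted by 14 Da, at 553.3, 361.2 and 585.3.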